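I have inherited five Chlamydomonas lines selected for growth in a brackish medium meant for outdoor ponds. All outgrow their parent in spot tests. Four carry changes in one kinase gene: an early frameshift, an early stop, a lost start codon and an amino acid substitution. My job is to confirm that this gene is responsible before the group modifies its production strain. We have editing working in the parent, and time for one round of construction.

My first thought is a knockout, since three changes look destructive. But that assumes they leave no function, and I have only sequence to go on. If tolerance needs something the mutant gene still does, removing it could make the alga more sensitive, and I would reject the right gene. I cannot say how likely that is, so I need a design that works either way.

My one round therefore goes to copying the observed changes exactly into the parent's own locus. I will make the frameshift, start loss and substitution separately, preserving everything around them and matching any marker in the control. A deletion is an optional comparator.

I will spot tenfold dilutions of parent, edited strains and selected lines together, on standard medium and the actual brackish recipe. Agreement on sorbitol or a stress reporter could conceal opposite behavior in brackish conditions.

Any edit that matches its selected line is sufficient. I will recommend a production knockout only if a deletion also matches on the brackish plates.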